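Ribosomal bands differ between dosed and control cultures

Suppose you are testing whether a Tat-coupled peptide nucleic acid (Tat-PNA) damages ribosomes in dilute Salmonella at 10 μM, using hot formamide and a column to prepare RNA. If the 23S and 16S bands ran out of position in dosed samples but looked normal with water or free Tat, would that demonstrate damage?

No. Hot formamide gives this shift in Salmonella treated with Tat-PNA, including scrambled conjugate, and columns do not remove it. Your normal controls contain no intact conjugate, so they cannot clear the extraction. Lysozyme followed by RLT buffer gives normal bands from treated cells.

Repeat the treatment, stabilize with RNAprotect, and pellet. Lyse for 5 minutes at room temperature in TE, pH 8.0, with 0.5 mg/ml lysozyme. Add 3.5 volumes of RLT, bring ethanol to 60%, and purify on miRNeasy columns. Expect the dosed lanes to match the controls, and assess the rRNA from these new preparations.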